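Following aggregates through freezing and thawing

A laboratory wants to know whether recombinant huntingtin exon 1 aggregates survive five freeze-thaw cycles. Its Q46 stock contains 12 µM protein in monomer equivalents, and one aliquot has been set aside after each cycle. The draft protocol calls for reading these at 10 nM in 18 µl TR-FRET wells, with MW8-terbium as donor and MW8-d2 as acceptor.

The planned 10 nM lies below the roughly 40 nM that this unwashed assay needs, so even intact aggregates would probably read as blank. MW8 achieves picomolar sensitivity in washed electrochemiluminescence, whereas its TR-FRET window covers about two log units, ending at a few micromolar. Dilute the stock twelvefold and mix 9 µl with 9 µl of antibodies, giving 500 nM. Supply 3 ng donor and 30 ng acceptor per well. Because these boundaries rest on limited evidence, first confirm with a twofold dilution series that signal is proportional around 500 nM.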